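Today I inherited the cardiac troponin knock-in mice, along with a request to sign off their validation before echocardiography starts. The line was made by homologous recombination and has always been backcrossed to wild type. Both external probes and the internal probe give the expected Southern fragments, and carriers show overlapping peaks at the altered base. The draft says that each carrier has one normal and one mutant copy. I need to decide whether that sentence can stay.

Fragment sizes describe only the DNA between the restriction sites. A tandem duplication stretching past those sites could put a normal copy next to the mutant one without shifting any band. Every carrier I have also has an untargeted chromosome, so I would see a normal band and base either way. The peak heights are too crude to count copies.

I therefore need dosage. I will run digital PCR on carriers and wild-type littermates, with an unlinked reference and a target beside the mutation that both versions share. Copies equal 2 × (carrier target/reference) ÷ (wild-type target/reference). Two would support the sentence. Three would suggest two normal copies per mutant copy, and we could be overestimating how much mutant troponin these hearts make.

I will also set up an intercross, because clean homozygotes should lose the normal sequence entirely. Anything abnormal goes for genome sequencing before we interpret heart function. For now, I am changing the draft to say that the mutation is present and the fragments are consistent with correct targeting.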